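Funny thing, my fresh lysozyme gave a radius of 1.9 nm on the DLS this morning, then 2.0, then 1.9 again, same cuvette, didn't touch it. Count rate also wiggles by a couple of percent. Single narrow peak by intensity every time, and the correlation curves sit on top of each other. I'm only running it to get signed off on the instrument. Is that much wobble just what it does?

Yes, that's normal. A radius of 1.9 to 2.0 nm is just what monomeric lysozyme should give. DLS estimates size by fitting a randomly fluctuating signal, so repeats differ by a few percent, and rounding to one decimal place can make a tiny difference look like a 5% jump. A couple of percent in count rate is ordinary too.

Overlapping correlation curves and a single narrow intensity peak are good evidence of a clean, stable sample, since even a little dust or aggregate would show up strongly. Report the mean and spread of the three runs, note the temperature and buffer, and take them along for your sign-off.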